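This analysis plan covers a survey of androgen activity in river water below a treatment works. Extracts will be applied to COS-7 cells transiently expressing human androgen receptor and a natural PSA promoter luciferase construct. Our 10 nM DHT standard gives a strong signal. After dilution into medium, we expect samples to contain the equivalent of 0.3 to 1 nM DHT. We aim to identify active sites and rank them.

We will pilot a tandem-element reporter as the preferred readout. Despite tight DHT binding, PSA can remain almost silent throughout our expected range, so active sites could appear clean.

Because laboratories report mixed results, we will first check both constructs with vehicle and 0.1, 0.3, 1, 2, 3, 5, 10, 30 and 100 nM DHT. We will adopt one that clearly separates 0.3 nM from vehicle, concentrating extracts further if neither does. Sample activities will be interpolated from its own variable-slope Hill curve, never scaled from the 10 nM standard.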